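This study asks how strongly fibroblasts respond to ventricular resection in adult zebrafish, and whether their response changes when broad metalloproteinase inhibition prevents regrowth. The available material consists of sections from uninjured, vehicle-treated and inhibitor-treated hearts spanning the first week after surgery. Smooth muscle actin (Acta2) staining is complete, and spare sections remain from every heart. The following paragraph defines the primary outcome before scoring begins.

The primary outcome will combine fibroblast numbers with postnb and fn1a/b expression in col1a2-positive, fli1a-negative cells on spare sections. Acta2 is unsuitable in both treatment arms. It misses activation during normal regeneration, when fibroblasts do not detectably induce it, and the additional interstitial cells it marks under inhibition lack a col1a2 reporter. Supporting evidence is limited, so we will check overlap by co-labelling. Until then, any increase will be recorded as "more interstitial Acta2+ cells of undetermined identity", because even "myofibroblast-like" implies an unsupported origin.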